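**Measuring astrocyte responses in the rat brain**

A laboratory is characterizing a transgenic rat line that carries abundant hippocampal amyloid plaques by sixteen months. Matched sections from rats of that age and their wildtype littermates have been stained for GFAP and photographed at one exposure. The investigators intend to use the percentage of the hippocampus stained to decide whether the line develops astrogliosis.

Plaques are focal. Astrocytes cluster around them while distant astrocytes may lose GFAP, so overall coverage can fall below wildtype despite real gliosis.

Threshold all images identically, then size-filter those masks to retain large objects. Start at 1400 µm², a mouse value, and adjust it on pilot rat sections to exclude most single astrocytes before comparing groups. Report both total and retained area as percentages of each subregion, since they can move oppositely. Findings on this reversal are mixed even in mice, so check your masks against the original images.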